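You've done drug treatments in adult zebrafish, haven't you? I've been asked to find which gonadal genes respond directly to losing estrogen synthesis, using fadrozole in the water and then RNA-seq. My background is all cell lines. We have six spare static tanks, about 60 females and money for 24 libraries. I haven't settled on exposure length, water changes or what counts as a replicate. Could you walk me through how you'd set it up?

I haven't run experiments myself, but I'd use a short exposure with three fadrozole tanks and three controls. The tank is your replicate, because fish sharing water share their treatment. Sample two females per tank at 6 and 24 hours, giving 24 libraries. Longer exposures increasingly measure compensation, falling vitellogenin and follicle regression.

First spend about 18 fish on a pilot comparing 0, 10 and 100 micrograms per liter at those times. Measure estradiol, using pooled plasma or ovarian extracts because blood yields are tiny, and take the lowest dose that clearly suppresses it by 6 hours. If suppression is slower, shift to 12 and 36 hours. Liver vtg1 qPCR is a useful check, though it lags.

For the main run, acclimate five similar females per tank for a week in 5 to 10 liters at 28°C, on 14 hours of light. Aerate, omit carbon filters and check ammonia daily. Change half the water daily during acclimation, then dose after a final change. A 24 hour exposure needs no renewal if you withhold food, and fadrozole hydrochloride dissolves in water. Use separate nets, keep pilot drug residue out of controls and collect dosed water as chemical waste.

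Randomize tanks, stagger dosing and alternate groups at dissection. Freeze one ovary and fix the other for staging, since follicle composition will probably be your largest source of noise. Sequence about 30 million poly(A) reads per fish. Compare treatments within each time, either summing counts by tank or modeling tank as a random effect. If you can repeat the run, sequencing one fish per tank per time doubles your tank replication for the same budget.

Early responders are only candidates for direct regulation. Use spare females for ovarian explants with fadrozole, with and without 10 nM estradiol, and test your hits by qPCR. Rescue that persists in cycloheximide is much stronger evidence.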